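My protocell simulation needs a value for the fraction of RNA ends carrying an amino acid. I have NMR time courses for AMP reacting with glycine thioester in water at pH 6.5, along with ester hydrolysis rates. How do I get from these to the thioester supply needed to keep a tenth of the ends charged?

Most people would fit the AMP curves and solve for donor concentration, but that would probably overestimate the supply. AMP reacts much less readily than RNA's singly charged phosphodiester end, likely because extra charge raises its diol's pKa. Plain adenosine matches diesters better, and its 5′-hydroxyl barely competes.

Repeat the time courses with 20 mM adenosine and 200 mM thioester in 0.5–1 M MES, pH 6.5. Fit the esterified fraction of total H1′ signal instead. Labs report mixed results, so check one prediction against a short RNA duplex.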